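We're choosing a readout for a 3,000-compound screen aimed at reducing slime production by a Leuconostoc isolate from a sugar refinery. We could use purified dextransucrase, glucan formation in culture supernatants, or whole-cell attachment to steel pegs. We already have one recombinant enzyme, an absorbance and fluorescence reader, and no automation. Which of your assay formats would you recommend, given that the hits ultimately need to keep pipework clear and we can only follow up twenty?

I'd screen glucan formation in culture supernatants and use the steel pegs to choose your twenty. Supernatant contains the isolate's own mix of secreted glucansucrases, and 3,000 compounds is only about 38 plates, manageable with a multichannel pipette.

1. Freeze aliquots from one sucrose-induced culture, since induction is usually needed. Start with 50 mM acetate at pH 5.4, 1 mM calcium chloride and 100 mM sucrose at 30 °C.
2. Pilot a turbidity readout after adding an equal volume of ethanol, staying within the linear range. Use heat-inactivated supernatant to subtract carried-over dextran, and aim for Z′ above 0.5.
3. Screen at 20 µM in 1% DMSO, reading before incubation too, to flag coloured or insoluble compounds.
4. Retest the best 60 to 100 with 0.01% Triton X-100 to weed out aggregators, then at process pH, temperature and sucrose concentration. Competitive inhibitors may fail in real juice.
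5. Rank survivors on pegs by crystal violet staining, measuring growth alongside. Take the best twenty to steel coupons under flow.

Save the recombinant enzyme for confirming mechanism, or use it as the primary screen if supernatant activity is too weak. Pegs are laborious and noisy at this scale, but become the better choice if dextranase barely reduces your deposits. Check that first, since it tests whether dextran is the right target.

If strong hits fail on pegs, search the genome for other glucansucrases before dropping the target, since a copy making little of the total glucan could control attachment. Evidence for such minor copies is mixed, so check by testing weaker hits on pegs too.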